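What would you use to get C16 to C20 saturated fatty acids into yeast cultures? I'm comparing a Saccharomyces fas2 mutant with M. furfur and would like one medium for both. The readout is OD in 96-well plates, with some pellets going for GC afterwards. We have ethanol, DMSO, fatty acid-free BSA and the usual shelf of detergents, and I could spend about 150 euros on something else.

I'd use 1% Tergitol NP-40 (not Nonidet P-40), buying some if necessary. It suits both yeasts, whereas fatty acids in Brij 58 support Saccharomyces fas mutants but not M. furfur. Tweens supply their own fatty acids, confounding both growth and GC.

Make 50 mM stocks in warm ethanol and stir into medium at 60°C to give 0.5 mM, matching ethanol throughout. C20 precipitates most readily, so watch cell-free wells at growth temperature. Check that both your strains grow on palmitate in the detergent, with your BSA as the fallback.

Include lipid-free and palmitate controls, since carried-over lipid can give weak growth and C20 alone may not rescue fas2 even when dissolved.

For GC, wash pellets with warm detergent solution, then water, and process a cell-free sample to reveal precipitate carryover.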